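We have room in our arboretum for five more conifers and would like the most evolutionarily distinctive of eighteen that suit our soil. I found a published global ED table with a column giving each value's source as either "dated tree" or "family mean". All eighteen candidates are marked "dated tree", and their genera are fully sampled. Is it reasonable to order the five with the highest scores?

Yes, sort the eighteen by published ED and order the top five. Extra work is needed when imputed scores, such as family means, compete with tree-derived ones, because imputation can push species across the cutoff in either direction. All your candidates were scored from the tree, so no imputed entry can gain or lose a place. Keep the global values, since pruning the tree to your candidates would change them. Estimates can differ between labs, so check any published intervals for fifth and sixth place, and treat substantial overlap as a near tie.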